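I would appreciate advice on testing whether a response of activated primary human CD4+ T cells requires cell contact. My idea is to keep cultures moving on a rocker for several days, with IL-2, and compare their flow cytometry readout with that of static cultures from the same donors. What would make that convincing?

Measure baseline CD25 and ICAM-1 in identical static and rocked plates, filled from one activated pool per donor and matched for density, volume and feeding. Both markers can decrease under rocking, IL-2 notwithstanding, which could exaggerate contact's apparent role. Switching plate format may play a part, and reports from different labs are mixed, so your own cultures must decide.

Compare fluorescence intensity over all live, untreated cells. With both markers unchanged, keep your comparison and report their stability. With either changed, conclude that your response may involve agitation and cell state as well as contact.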